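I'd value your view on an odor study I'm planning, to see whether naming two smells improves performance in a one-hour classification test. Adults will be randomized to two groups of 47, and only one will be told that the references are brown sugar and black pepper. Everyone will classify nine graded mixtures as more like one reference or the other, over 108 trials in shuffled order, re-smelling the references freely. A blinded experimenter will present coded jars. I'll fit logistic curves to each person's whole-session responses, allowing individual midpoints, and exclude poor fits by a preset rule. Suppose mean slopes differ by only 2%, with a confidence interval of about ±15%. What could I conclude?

The natural reading is that naming the odors made little difference to how sharply people classified the mixtures.

Pooling could dilute a benefit that appeared only late, if names helped people gradually learn the references. However, both groups can re-smell the references whenever they like, which leaves little for a memory aid to add. You are also asking about performance across the hour, and any late gain already counts towards that in proportion to the trials it affects.

The reading therefore stands. Provided exclusions are similar between groups, names produced no detectable improvement in this test. Your interval argues against a slope gain much above 15%, although a smaller one remains possible.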